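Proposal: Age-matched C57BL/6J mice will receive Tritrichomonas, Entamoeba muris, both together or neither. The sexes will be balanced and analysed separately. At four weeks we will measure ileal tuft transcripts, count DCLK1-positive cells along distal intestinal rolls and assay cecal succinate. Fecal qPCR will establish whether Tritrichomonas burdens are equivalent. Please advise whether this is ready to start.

Review: Sex differences in tuft responses are the familiar objection, and your balanced, separate analyses answer it.

My concern is that a claim of equivalence rests on an indirect sample. Finding no difference in what a habitat releases says little about its occupants if part of the population is seldom released.

Protists associated with mucus may be such a part. Your co-infected mice could appear fully colonized while carrying fewer Tritrichomonas, and you would then dismiss the simplest explanation for a smaller tuft response. The succinate assay could reinforce the mistake, because cecal levels can stay high as the response weakens, inviting the conclusion that the host has stopped responding.

One amendment is needed before you start. Cecal burden can decline in this design without a fecal decline, and ileal tuft transcripts follow the cecal figure. Add ribosomal DNA qPCR on about 150 mg of cecal contents from each mouse, avoiding ileal contents, which amplify unreliably. Keep the pellets for confirming colonization. Model expression on cecal copies, group and sex, and pursue metabolic change or suppression if the groups still differ at comparable burdens.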